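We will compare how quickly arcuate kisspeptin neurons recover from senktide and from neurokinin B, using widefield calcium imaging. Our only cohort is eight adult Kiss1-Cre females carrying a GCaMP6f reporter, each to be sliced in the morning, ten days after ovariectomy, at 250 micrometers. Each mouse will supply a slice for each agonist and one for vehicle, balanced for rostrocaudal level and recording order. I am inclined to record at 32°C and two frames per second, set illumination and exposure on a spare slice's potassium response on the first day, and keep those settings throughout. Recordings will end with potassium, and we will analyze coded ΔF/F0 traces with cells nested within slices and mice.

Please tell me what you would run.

Your allocation looks sound. The arcuate extends well over a millimeter, so three 250 micrometer slices per mouse are realistic, usually with one to spare. Separate slices avoid carryover between agonists, and balancing order deals with slice aging. Ovariectomy may bring spontaneous synchronized episodes, but these should be brief beside an agonist response, and the vehicle slices will show their contribution.

Speed does not concern me either. GCaMP6f decays in about a second or less and you sample every half second, whereas recovery should take minutes. A typical one milliliter chamber perfused at two milliliters per minute clears in a minute or two, a delay both agonists share.

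The slow end is less comfortable. Senktide resists the peptidases that clear neurokinin B, and its effect could last tens of minutes, though I cannot say how long at your concentration. That is as long as an ordinary recording, so the final potassium could arrive before the recovery you want to measure. Longer recordings do add bleaching, but 45 minutes at 50 milliseconds per frame is under five minutes of shuttered light, and vehicle traces will reveal the drift.

Fixed settings are sensible, and potassium should approach the maximal signal in a given cell. However, one spare slice does not define the brightest cells in eight mice. Depth, background and slice health could plausibly change brightness twofold, far more than the margin left by nearly filling the camera's range. Clipped peaks would then look like plateaus and lengthen the apparent half-recovery time, which ΔF/F0 cannot repair.

I would run your design with the spare slice's brightest potassium response set to about a third of the camera's range. Give every slice, including vehicle, a fixed 45 minute washout before potassium, treating cells that have not reached half recovery by then as censored observations.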